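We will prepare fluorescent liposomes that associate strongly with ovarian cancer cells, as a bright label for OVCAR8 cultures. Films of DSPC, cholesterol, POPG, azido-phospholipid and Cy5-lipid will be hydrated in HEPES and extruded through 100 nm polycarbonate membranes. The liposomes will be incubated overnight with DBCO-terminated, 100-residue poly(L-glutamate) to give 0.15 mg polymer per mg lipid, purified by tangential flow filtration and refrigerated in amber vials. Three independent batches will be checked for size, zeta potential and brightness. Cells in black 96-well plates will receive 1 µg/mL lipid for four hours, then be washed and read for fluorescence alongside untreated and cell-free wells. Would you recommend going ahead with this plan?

The chemistry looks workable. DSPC needs hydration and extrusion above roughly 55 °C, but trouble there would show in your size measurements. Cy5 quenching would show in the brightness check, and cell-free wells cover sticking to plastic.

The harder question is whether a well-made particle will bind. Poly(L-glutamate) can give particles affinity for ovarian cancer cells when adsorbed over a polycation such as poly(L-arginine). That arrangement concentrates glutamate residues at the surface, where many weak contacts can act together. Yours would be attached by one end to a membrane containing negatively charged POPG, which repels the chains. As a rough estimate, complete coupling gives 600 chains per liposome, about 7 nm apart. These mobile, hydrated chains could behave more like a coating that resists adhesion than one that promotes it, especially against a negatively charged cell surface.

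Your checks could all pass despite this. The liposomes are already anionic, so a negative zeta potential says little about the coating. Ordinary uptake over four hours could also lift Cy5 fluorescence above both untreated and cell-free wells. You could therefore get three consistent batches that label cells no better than plain liposomes.

I would change the coating before making all three batches. Adsorb poly(L-arginine) onto the anionic liposomes and then add an outer layer of unmodified poly(L-glutamate), removing excess polymer and confirming charge reversal at each step. Then compare a small batch with uncoated liposomes on OVCAR8 cells at matched lipid dose, correcting for brightness, and scale up only if association is clearly higher. I am moderately confident that end-grafting risks a weak label, and very confident that the present controls could not show whether the polymer helps.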